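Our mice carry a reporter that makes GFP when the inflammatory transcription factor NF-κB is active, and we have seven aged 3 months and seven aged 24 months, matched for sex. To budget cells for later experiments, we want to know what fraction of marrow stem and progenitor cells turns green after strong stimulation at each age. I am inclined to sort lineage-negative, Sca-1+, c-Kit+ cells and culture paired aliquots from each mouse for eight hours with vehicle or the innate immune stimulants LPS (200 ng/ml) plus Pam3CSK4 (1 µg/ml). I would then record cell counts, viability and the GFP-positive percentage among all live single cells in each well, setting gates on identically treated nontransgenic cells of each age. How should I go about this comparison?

Inflammatory stimulation raises Sca-1 on marrow progenitors, so cells that began outside the stem and progenitor gate can drift into it. That would distort our denominator if we identified the population after treatment. Here we sort first and then count every live single cell, so changing markers cannot move anything into or out of the comparison. The sorted population will contain a different mix of stem cells and progenitors at 24 months, but that is also the mix we will have available for later experiments.

Background fluorescence could matter, since both age and activation can make cells brighter without any GFP. A gate borrowed from young, untreated cells might therefore inflate the old response. Our identically treated nontransgenic cells of each age account for both effects, while the paired vehicle wells show how much true reporter signal is present without added stimulants.

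Next comes whether eight hours is enough. These cells carry TLR4 and TLR2 and can respond directly to LPS and Pam3CSK4, and the doses are substantial. NF-κB enters the nucleus within an hour, and transcription, translation and GFP maturation take a few more. GFP then persists, so cells that respond at slightly different times should still be green together at harvest. Some might activate NF-κB without becoming detectably green, but our budget depends on the green ones anyway.

Death or division could also shift the percentage. Eight hours allows little division in freshly isolated cells, leaving responders scant opportunity to outgrow their neighbors. Selective death is possible, but the counts and viability would reveal any substantial loss, and they let us express the result as live green cells recovered per cell plated. Seven mice per age should give a serviceable estimate of that yield and its spread.

I am fairly confident that this design measures what we need. We should go ahead as planned, treating each mouse as one replicate and budgeting from the stimulated GFP-positive fraction and cell recovery at each age.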